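A weak metabolite signal might suggest that a blood sample held little of the compound. But analysts first precipitate the serum proteins with solvent and throw them away, and metabolites bound to those proteins probably go too. Acid added beforehand strengthens many signals, whereas acid added to the finished extract does nothing.

Soil scientists can be similarly misled. After separating minerals in a dense salt solution, they rinse out the salt and lose carbon with it, probably as dissolved matter and dispersed particles. Some soils lose more than others. Both professions risk describing the leftovers as though they were the original sample.

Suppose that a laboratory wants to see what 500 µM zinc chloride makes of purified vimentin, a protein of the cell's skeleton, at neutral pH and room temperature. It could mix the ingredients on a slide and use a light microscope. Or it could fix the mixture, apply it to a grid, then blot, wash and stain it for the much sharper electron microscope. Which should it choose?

The second route throws material away before anyone has looked. Whenever survival depends on a property such as sticking to a surface, the final picture favours whatever sticks best. The grid is the counterpart of the serum extract or the rinsed minerals, and anything leaving in the washes goes unrecorded. The laboratory could decide that zinc builds almost nothing.

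As it happens, zinc can build vimentin into long bundles thick enough to see by light, while grids carry only sparse, irregular material. Poor attachment or loss during washing is the probable, though untested, explanation. Fixing the protein first does not rescue it as acid helps the serum, so the useful precedent is soil, where the cure is to skip the rinse.

Choose the slide. Mix 5 µL each of 10 µM vimentin and 1 mM zinc chloride on the glass, cover, and wait 15 minutes without drying. View it unwashed by differential interference contrast, which reveals transparent objects, and use fluorescently tagged vimentin to confirm that the fibres contain protein. Save the electron microscope for the slender filaments made in sodium chloride.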